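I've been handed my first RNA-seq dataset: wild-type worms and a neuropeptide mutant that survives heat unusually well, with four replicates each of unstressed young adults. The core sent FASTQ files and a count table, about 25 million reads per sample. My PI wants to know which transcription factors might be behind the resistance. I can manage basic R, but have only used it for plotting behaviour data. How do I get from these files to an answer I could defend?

Start with the count table: find the changed genes, ask whose targets they are, then test those factors genetically. You can leave the FASTQs alone if the core's mapping report looks good.

Follow the DESeq2 vignette using raw counts. Check that replicates group on a PCA plot, include any batch in the design, and call genes at an adjusted p below 0.05. Check developmental age with RAPToR too, because a few hours' delay can produce hundreds of misleading hits.

Next, rank all expressed genes by DESeq2's Wald statistic and run fgsea against published target sets for HSF-1, DAF-16, SKN-1, HLH-30, HIF-1 and PQM-1. Test induced and repressed targets separately, since DAF-16 activity can sometimes show mainly as a fall in its repressed targets, with sod-3 and mtl-1 unchanged. For an unbiased view, try CelEsT, an R Shiny app that estimates worm transcription factor activity. Favour candidates supported by both methods, and don't rely on a factor's own mRNA, since many are regulated after translation.

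That gives you a defensible shortlist. To show causation, remove the top two or three in both backgrounds and repeat the heat assay three times, looking for loss of the mutant's advantage beyond any general sickness. Use mutants where practical, because neurons respond poorly to feeding RNAi.

If nothing stands out, the mutant may differ only once stressed, so try qPCR for hsp-16.2 and hsp-70 after a short heat shock.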